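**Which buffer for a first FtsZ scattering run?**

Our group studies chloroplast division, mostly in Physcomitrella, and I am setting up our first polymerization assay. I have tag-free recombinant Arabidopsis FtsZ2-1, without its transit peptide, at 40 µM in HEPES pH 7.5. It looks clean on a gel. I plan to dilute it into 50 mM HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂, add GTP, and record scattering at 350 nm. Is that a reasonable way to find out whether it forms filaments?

**Best answer**

Yes, use the buffer you have planned. There is a case where it would fail: recombinant Physcomitrella FtsZ1-2 and FtsZ2-1 aggregate around neutral pH and at higher salt, so they are assayed in sodium-free glycine at pH 10. Your FtsZ2-1 is from Arabidopsis, however, and that protein assembles in conventional buffers. Sharing an isoform name with the moss protein is no reason to give it the same treatment.

Here is how I would run it.

1. Filter the buffer, since dust causes spikes in the trace, and bring it to 25 °C. Prepare a neutralized GTP stock so that adding nucleotide does not shift the pH.
2. Thaw the protein on ice and centrifuge it in the cold to remove anything that clumped during storage. Measure the concentration of the supernatant.
3. Dilute it to about 5 µM in a clean cuvette. If you use a fluorimeter, set both excitation and emission to 350 nm, with slits narrow enough to avoid saturating the detector.
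4. Record a few minutes of steady baseline. Add GTP to 1 mM, mix without making bubbles, and follow the signal for at least 20 minutes. Plant FtsZ can be slower than the bacterial protein.
5. Repeat with GDP in place of GTP, and again with an equal volume of buffer. Keep the instrument settings identical.
6. Run several protein concentrations. FtsZ assembles only above a critical concentration, so one flat trace from a dilute sample tells you little.
7. Apply samples with and without GTP to glow-discharged carbon grids, stain with 2% uranyl acetate, and examine them by electron microscopy.

The controls matter because any large particle scatters light. If the signal rises with GTP, stays level in the controls, and is accompanied by filaments on the grid, you can conclude that your preparation assembles.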